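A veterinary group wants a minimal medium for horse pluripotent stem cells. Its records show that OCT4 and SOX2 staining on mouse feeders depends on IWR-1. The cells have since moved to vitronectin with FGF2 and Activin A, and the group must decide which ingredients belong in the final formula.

Declaring IWR-1 essential could mistake a feeder effect for a property of the cells. Markers fall when combined WNT from cells and surroundings gets too high, so removing feeders may make inhibition unnecessary. Accordingly, bovine embryonic stem cells can keep both markers for at least four passages in this feeder-free system without IWR-1, unless WNT is activated.

Therefore, cross IWR-1 withdrawal with the agonist CHIR99021 (initially 3 µM) for four to five passages. Loss confined to the agonist-only arm implies intact sensitivity but low background WNT. Bovine findings vary between labs, and horses need their own check.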